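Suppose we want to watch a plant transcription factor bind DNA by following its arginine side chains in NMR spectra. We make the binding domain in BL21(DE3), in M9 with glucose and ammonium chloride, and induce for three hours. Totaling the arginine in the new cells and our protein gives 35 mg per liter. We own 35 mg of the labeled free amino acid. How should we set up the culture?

Grow 350 mL, which gives you 100 mg/L, and add the label half an hour before induction. Your total assumes that feeding arginine shuts off the cells' own supply. Despite feedback inhibition, labeling follows an S-shaped curve. It stays poor up to roughly 40 mg/L and passes 85% around 80–120 mg/L. Spread your stock through a liter and you get more protein, but mostly unlabeled protein. So give up volume and protect concentration. Not every lab sees the same response, so measure enrichment in a small culture first.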